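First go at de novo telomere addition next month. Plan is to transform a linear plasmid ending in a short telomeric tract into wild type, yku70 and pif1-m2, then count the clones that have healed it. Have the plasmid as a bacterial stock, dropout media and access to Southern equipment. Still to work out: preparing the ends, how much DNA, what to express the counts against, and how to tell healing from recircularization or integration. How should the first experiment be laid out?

Treat the first run as a pilot, with three cultures per strain and a Southern to establish what the colonies contain.

1. Check the map. The cut must expose the tract with its TG strand running 5' to 3' outward, and the other end also needs a telomere or seed. Tracts below about 35 bp should show the pif1-m2 increase best.
2. Sequence the tract, since repeats can shrink in bacteria. Digest 10 to 20 micrograms completely, ideally leaving incompatible ends, and gel purify.
3. Transform log-phase cells by lithium acetate with 100 ng and 1 microgram, plating a tenth and the remainder. Grow at 25 to 30 degrees, because yku70 is temperature sensitive.
4. Include 20 ng of a differently marked circular CEN plasmid with no telomeric sequence in each tube, and express counts against it. Your uncut plasmid might transform pif1-m2 poorly because of its tract, inflating apparent healing, so compare the two circles across strains before ever using it as a reference. Add no-DNA and, if available, tract-free controls.
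5. Restreak 12 clones per strain. Integrants keep the marker without selection, while circles give a PCR product across the joined ends.
6. Blot DNA cut about 1 kb from the tract, using a plasmid-specific probe. Healed ends give a smear, whereas circles and integrants give sharp bands.

Multiply each normalized count by the fraction confirmed as healed. Expect shorter telomeres in yku70 and longer ones in pif1-m2. If few clones appear, try a seed of about 80 bp.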